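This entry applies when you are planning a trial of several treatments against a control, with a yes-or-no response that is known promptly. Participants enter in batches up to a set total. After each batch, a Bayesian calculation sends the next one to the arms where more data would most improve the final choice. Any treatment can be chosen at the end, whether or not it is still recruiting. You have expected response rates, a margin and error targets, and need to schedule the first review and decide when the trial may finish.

1. Simulate a single-stage trial at maximum size. Require adequate power and spare type I error, because dropping arms tends to consume it.
2. Add dropping under the null. Familywise error can exceed target despite an unchanged total and final rule, probably because lucky early estimates get frozen.
3. Enlarge the first stage batch by batch until error meets target, so that dropping rests on steadier estimates. Recheck power.
4. Only then choose the largest stopping threshold meeting both targets, to save participants.
5. Validate on fresh simulations, since tuning can exploit noise.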